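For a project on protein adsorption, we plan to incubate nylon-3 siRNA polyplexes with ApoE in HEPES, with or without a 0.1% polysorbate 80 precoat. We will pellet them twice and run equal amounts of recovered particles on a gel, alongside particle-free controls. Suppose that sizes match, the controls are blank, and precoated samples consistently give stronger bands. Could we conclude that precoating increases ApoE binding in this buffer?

**Best answer:** A good size and a strong band are often offered as evidence that a carrier works. Early signs like these overstate success when the claim concerns some further step, which can fail independently. With siRNA polyplexes, polysorbate precoating can wipe out cellular uptake even as more ApoE binds, which is why delivery experiments call for adding ApoE directly.

Your claim, though, stops at adsorption in buffer, and that is what the gel measures. These particles may well be unable to enter cells, but that cannot change how much protein they held in the tube. Equal loading accounts for recovery, and the blanks exclude ApoE pelleting alone. Keep the precoat and, given that result, report increased binding.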